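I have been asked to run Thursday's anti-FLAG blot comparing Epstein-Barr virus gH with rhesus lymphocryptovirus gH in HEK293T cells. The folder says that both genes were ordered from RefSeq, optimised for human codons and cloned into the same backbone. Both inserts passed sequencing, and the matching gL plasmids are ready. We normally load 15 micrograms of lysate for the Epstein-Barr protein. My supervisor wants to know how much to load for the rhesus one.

My first thought is 15 micrograms again, because the proteins are close relatives in identical backbones. But that assumes the ordered sequence is right, and the insert check only compared it with the order.

For this gene, the source matters a great deal. The original RefSeq genome has three extra bases near gH codon 614. The protein stays full-length, but gains a residue and changes several more, losing a cysteine and acquiring a proline. That version expresses very poorly. I should expect a much weaker rhesus band, and extra lysate would only give me more of the wrong protein.

Before settling the loading, I will do the following.

1. I will confirm which record was ordered and which submission it copies. Agreement between those two counts for nothing.
2. I will fetch the independent long-read sequence of the same strain, and an independent Epstein-Barr sequence too.
3. I will align the translations with several related gH proteins and read every difference. A percentage would hide this little patch.
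4. I will inspect the native DNA around any gap with neighbouring mismatches, especially near 614, for a frame that shifts and recovers. Our optimised DNA cannot show that.
5. I will rebuild the segment as the independent reads and conservation support, leaving everything else alone.
6. I will express old rhesus, corrected rhesus and Epstein-Barr gH, each with its gL. I will load 15, 7.5 and 3.75 micrograms and normalise unsaturated bands to total protein.

If the correction restores the band, that segment explains the deficit. If it does not, I will check transfection, gL and the insoluble fraction before considering a species difference.

I will tell my supervisor that we need a new construct and that I have no reliable fold change to offer. Assembly error is likely, disulfide loss is only a hypothesis, and even corrected gH may not match its counterpart.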